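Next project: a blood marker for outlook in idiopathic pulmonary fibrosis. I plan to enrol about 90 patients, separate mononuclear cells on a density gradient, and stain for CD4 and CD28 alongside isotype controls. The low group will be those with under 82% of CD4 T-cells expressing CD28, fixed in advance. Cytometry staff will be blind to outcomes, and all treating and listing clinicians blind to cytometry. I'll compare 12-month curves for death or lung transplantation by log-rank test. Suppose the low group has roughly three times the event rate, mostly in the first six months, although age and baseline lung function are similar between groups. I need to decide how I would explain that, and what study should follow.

Let's start with what the stain means. CD4 T-cells lose CD28 after repeated antigen-driven division, and the resulting cells tend to be inflammatory and often cytotoxic. So our low group has a history of sustained immune stimulation. Before linking that to the lung, we have three things to weigh.

Could the endpoint create the gap? Transplantation depends on clinical decisions and donor supply, but listing clinicians cannot see the marker. A threefold difference would need a large imbalance in who is already listed, so we can check that and show deaths and transplants separately.

Could the low group simply be older or further along? Similar age and lung function make that an unlikely explanation for so large an effect. They could be declining faster through the same baseline value, which would fit the early events, but that is exactly what we want a prognostic marker to detect.

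Could something else drive CD28 loss? Cytomegalovirus is strongly associated with these cells, and immunosuppressive treatment can shift T-cell subsets. To explain the whole result, either would have to be very unevenly distributed and strongly tied to short-term outcome. We should record both, although they bear more on mechanism than on whether the marker predicts.

So we would report that low CD28 expression identifies patients at higher near-term risk of death or transplantation, beyond what age and baseline lung function suggest. Our working explanation is that chronic adaptive immune activation accompanies, and may contribute to, progressive disease. Next we run a larger, independent prospective cohort with the same 82% cutoff, testing added value over established clinical predictors and accounting for cytomegalovirus status, treatment and listing. Serial blood samples and lung function would show whether CD28 loss precedes deterioration, while functional assays and explant staining would begin to test whether these cells do harm.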